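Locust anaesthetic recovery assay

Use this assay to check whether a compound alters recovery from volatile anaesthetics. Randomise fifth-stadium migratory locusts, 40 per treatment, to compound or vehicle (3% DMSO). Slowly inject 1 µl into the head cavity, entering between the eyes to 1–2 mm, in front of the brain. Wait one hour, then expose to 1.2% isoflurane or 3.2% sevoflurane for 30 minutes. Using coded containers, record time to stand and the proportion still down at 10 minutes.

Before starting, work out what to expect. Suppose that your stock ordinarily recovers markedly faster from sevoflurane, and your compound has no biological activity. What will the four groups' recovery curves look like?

The injection places a needle and solvent close to the brain, and the measurement is a coordinated movement, so consider whether the procedure could mask the difference between anaesthetics. It would have to impair the animals so badly that injury, rather than anaesthetic clearance, determined when they stood. That is unlikely here. The needle stops in front of the brain, and 1 µl is small beside a haemolymph volume of very roughly 200 µl. It contains only 0.03 µl of DMSO, which has an hour to disperse. All four groups also receive the same injection, so any slight delay will be shared.

Expect the four curves to form two pairs. Plotted as the proportion standing against time, the compound and vehicle curves for sevoflurane will rise early and overlap within sampling error. The two isoflurane curves will overlap each other and rise later. Median time to stand will be shorter after sevoflurane, and fewer of those locusts will still be down at 10 minutes, provided recovery spans that time point. The compound will shift neither curve.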